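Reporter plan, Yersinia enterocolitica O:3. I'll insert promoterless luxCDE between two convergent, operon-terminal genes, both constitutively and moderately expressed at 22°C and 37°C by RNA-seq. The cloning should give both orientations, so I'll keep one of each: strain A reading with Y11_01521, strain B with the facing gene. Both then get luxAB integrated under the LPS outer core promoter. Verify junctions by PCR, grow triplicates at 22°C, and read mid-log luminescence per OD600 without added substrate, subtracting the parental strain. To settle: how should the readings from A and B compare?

LuxAB is the luciferase, and LuxCDE supplies its aldehyde substrate, recycling the fatty acid produced by the light reaction. The outer core promoter sets luciferase levels identically in both strains. The promoterless luxCDE relies on transcription continuing from whichever operon it reads with.

Could orientation change aldehyde supply enough to distort the comparison? That would require one direction to deliver much less transcript, leaving that strain short of substrate. Both neighbours are constitutive and moderately expressed at 22°C, so each orientation has a similar source of transcription, and each faces a similar opposing operon. Readthrough need not be exactly equal, but nothing here points to a large imbalance. Any modest difference should act mostly as a fixed scale factor under these matched growth conditions.

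Expected result: A and B should both glow well above the parental background without added substrate, with broadly similar mid-log luminescence per OD600. Either orientation should serve for reporting outer core promoter activity. Once the triplicates are read, keep one as the standard background for later promoter comparisons.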